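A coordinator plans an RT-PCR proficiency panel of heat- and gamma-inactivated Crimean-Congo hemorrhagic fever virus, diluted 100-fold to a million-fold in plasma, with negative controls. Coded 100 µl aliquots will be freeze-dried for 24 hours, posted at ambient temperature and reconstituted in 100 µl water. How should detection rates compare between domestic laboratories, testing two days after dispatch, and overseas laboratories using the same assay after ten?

I start with what separates the two groups: eight extra days, perhaps with warmer or more humid conditions along the way. Heating, irradiation and freeze-drying may each cost some amplifiable RNA, but those losses occur before dispatch and are shared. Plasma inhibition and the reconstitution volume are shared too. Decay in transit is the error that would not cancel, so I need to judge its size.

In liquid plasma I would worry, because inactivation can damage virions and plasma is rich in ribonucleases. Freeze-drying, though, removes the water and mobility that both enzymatic cleavage and ordinary hydrolysis need, leaving the RNA in a dry protein matrix. RT-PCR also needs only a short intact stretch, so occasional breaks along a genome segment seldom destroy the target. To shift the endpoint by a tenfold dilution, the extra eight days would have to remove about 90% of targets, equivalent to 3.3 cycles. My rough expectation for properly dried material is well under one cycle, which would matter only for samples already on the edge of detection.

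Could the material be damp enough to lose that protection? A 100 µl aliquot is small, and 24 hours should ordinarily dry it well. Leaking closures could admit moisture, but nothing here suggests that fault. Comparing a few sealed vials held at 37°C for ten days with frozen ones would document stability for any laboratory that queries its score.

I therefore expect essentially the same detection rates domestically and overseas. Both groups should detect the stronger samples, become inconsistent at about the same dilution if the series reaches the assay's limit, and find the negative controls negative. Scattered misses at the weakest dilutions would reflect the sampling of few copies, while a substantial deficit in one laboratory would send me first to its extraction and assay performance.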